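Dear student,

Read hastily, a beautiful binding curve from magnetic resonance seems to settle which of two molecules binds more tightly. Yet the curve follows just one proton. Another proton on the same molecule can give the opposite ranking, and the reason remains unknown.

Plankton researchers face something similar when they infer feeding habits from RNA. A seasonal switch can appear with one reference database and vanish with another, probably because gaps in a reference make active genes look inactive. These cases share a pattern: an answer can be steady under one observational choice and fail under the next.

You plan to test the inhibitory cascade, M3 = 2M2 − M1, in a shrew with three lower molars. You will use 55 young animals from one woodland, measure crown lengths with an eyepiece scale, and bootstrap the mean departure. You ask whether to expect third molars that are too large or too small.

Your plan also looks through a single window. Length is your chosen proton, or your database, and resampling shrews leaves it in place. If their rows narrow sharply at the back, you might announce an enlarged tooth whose area is actually below prediction.

I can't give you the direction. In one rodent, third molars exceed the prediction by length and fall below it by area, with neither measure established as preferable. In shrews that is only a suspicion, but unlike the proton puzzle it has a geometrical explanation that you can inspect.

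Add replicate maximum widths and estimate area as length times width. Calculate D = (M3 − 2M2 + M1)/M1 both ways on all 55 animals. Report each direction with its own 95% interval, and examine the width ratios if they disagree.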